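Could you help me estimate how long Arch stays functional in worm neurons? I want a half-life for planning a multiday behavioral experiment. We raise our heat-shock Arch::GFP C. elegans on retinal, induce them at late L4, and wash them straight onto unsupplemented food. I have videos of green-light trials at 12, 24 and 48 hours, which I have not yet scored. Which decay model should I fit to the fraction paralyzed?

Score a few videos before fitting anything, because there is probably no response to decay. The wash cut off retinal before Arch had accumulated. Unbound retinal appears to last only about 6 hours, whereas induction takes roughly 12 to reach full effect. A flat curve would reflect unloaded protein and say nothing about its lifetime.

I would repeat the experiment this way.

1. Induce at 37°C for 30 minutes, then hold the worms in darkness at 20°C on bacteria with 500 µM all-trans-retinal.
2. At 24 hours, confirm paralysis using 550 nm light at 11–16 mW/mm².
3. Only then move half to unsupplemented food, leaving the rest on retinal. Keep a never-fed control as well.
4. Retest at 36, 48 and 72 hours after induction.

Loaded Arch should work for at least a day after transfer, but expect only a minority to respond by 72 hours even with feeding. Those estimates are thinly supported, so plan from your own curves. Report when the responding fraction halves, since paralysis does not directly measure protein half-life.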